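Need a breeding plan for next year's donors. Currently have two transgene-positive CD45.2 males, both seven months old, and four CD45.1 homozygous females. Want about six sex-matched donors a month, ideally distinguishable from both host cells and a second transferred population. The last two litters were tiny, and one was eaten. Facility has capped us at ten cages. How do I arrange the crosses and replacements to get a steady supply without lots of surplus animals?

Cross your males to the CD45.1 females now, as two trios. Every pup will be CD45.1/2, distinguishable from CD45.2 hosts and a CD45.1 second population. Assuming hemizygous males, half will carry the transgene.

Expect three or four weaned pups per female per month, so four females give about seven donors, split between the sexes. Using both, in separate sex-matched experiments, meets your target with the least surplus. Six of one sex takes seven or eight females.

1. Secure the line first, because your males are ageing. Buy two young B6 females and rotate the better male through their cage for two weeks. Keep transgenic sons as your next CD45.2 studs, and repeat every six months.
2. Allocate two cages to production trios, one to line maintenance, one to replacement males and four to weanlings and donors. Keep two free for splitting litters or adding trios.
3. Buy CD45.1 females at six to eight weeks old rather than maintaining that strain. Replace breeders at seven or eight months, one cage at a time, or sooner after two poor litters or 60 days without one.
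4. Genotype ear punches before weaning, and confirm both CD45 alleles and transgene expression on blood before use. Use donors at 6 to 12 weeks, which puts your first about three months away.

The poor litters most likely reflect parental age, first-time mothers or disturbance. Replace the females now if they are over six months old. Provide breeder chow, nesting material and a shelter, and avoid cage changes from just before birth until about day five. If young females aren't pregnant within a month, suspect the male and ask your facility about sperm freezing or IVF while you still have him.

If you are forced to use CD45.1/2 sons as studs, cross them to B6 and select transgenic CD45.2 homozygotes to recover the line. Keep transgene-negative littermates too, as they make useful staining controls.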